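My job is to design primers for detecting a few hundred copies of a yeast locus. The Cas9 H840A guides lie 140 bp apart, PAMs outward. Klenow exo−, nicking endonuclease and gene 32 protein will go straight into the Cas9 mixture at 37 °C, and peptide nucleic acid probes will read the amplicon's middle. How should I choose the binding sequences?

False signal from primer dimers is the obvious fear at this input, but probes against the middle won't report them.

What interests me more is that the protein opening each end is still present during copying. Anything lodged on a template can shorten the copy, so a primer that fits the original may barely fit the product. Klenow seems to stop at the opposite Cas9, before reaching the flap sequence. If I matched only the flaps, neither primer could bind the other's first strand, and I'd miss a locus that was there.

So each primer gets a nicking tail, about 16 flap-binding bases whose Tm I needn't fuss over, and a 3′ overhang continuing into the DNA between the sites. That overhang has to hold unaided, despite the destabilizing gene 32 protein. The working rule is a nearest-neighbor Tm above 50 °C for that piece alone. I'll allow 15–25 bases and calculate each end separately.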